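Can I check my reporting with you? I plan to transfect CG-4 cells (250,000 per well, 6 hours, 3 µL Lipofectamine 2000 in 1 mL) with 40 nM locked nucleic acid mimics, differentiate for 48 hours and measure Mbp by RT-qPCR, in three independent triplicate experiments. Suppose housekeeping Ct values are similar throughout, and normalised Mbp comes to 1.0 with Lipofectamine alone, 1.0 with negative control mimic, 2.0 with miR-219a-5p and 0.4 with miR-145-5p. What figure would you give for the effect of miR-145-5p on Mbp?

Let's put the four numbers up: 1.0 for lipid alone, 1.0 for the negative control mimic, 2.0 for miR-219a-5p and 0.4 for miR-145-5p. Our proper comparator is the negative control mimic, because those cells receive both lipid and oligonucleotide. That gives us 0.4 divided by 1.0.

Could loading cells with 40 nM of modified RNA stress them enough to suppress differentiation? To explain our result, that stress would have to remove 60% of the Mbp signal. Yet the control mimic at the same dose leaves Mbp exactly where lipid alone does, and miR-219a-5p doubles it, so transfected cells can clearly still increase Mbp expression. Any effect of the lipid itself is shared by all four groups. General transfection stress therefore doesn't explain the drop.

Could we instead have a normalisation artifact? We would need the reference to shift by about 1.3 cycles to create a 2.5-fold difference, and our housekeeping Ct values are similar throughout. Those values don't prove equal survival if we equalised RNA input, but they do place the change in Mbp rather than in the denominator.

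So we report that the miR-145-5p mimic reduced Mbp mRNA by 60%, to 0.4 times the negative control mimic level, after 48 hours of differentiation. That corresponds to a ΔΔCt of about +1.3, and we attach the uncertainty from the three independent experiments.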